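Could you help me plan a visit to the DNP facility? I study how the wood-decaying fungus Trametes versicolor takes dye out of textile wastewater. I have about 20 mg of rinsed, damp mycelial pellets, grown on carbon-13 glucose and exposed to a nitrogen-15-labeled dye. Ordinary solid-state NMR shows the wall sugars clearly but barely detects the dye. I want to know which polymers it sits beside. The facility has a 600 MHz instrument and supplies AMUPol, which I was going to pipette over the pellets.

The change that matters most is to grind the pellets in the radical solution. They may look like sponges, but wet mycelium can give no enhancement at all, however long it sits or is stirred. The likely explanation is that the radical needs mechanical help to approach the closely packed wall polymers. Grinding can bring a gain of roughly thirty, and without it you could need some nine hundred times as many scans.

Here is what I would do.

1. On arrival, prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume.
2. Transfer about 5 mg of washed, damp pellets to a small mortar and add 50 µL.
3. Grind thoroughly for 10–15 minutes by the clock. Do not stop just because the pellets have been squashed.
4. Put about 3 mg of the wet material in a 3.2 mm sapphire rotor and bring it to around 100 K.
5. Collect identical carbon cross-polarization spectra with and without microwaves. Divide the on intensity by the off intensity for the anomeric carbons at 99–105 ppm. Do not judge success by glycerol.
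6. Measure the buildup time on those same signals. A value of 3–5 seconds, with a ratio near 30, suggests well-distributed radical.
7. If the wall responds weakly, especially when it builds up slowly or the solvent responds well, return to the mortar. If even the solvent is unenhanced, ask the staff to check the radical and microwaves.

Commit to long nitrogen-carbon experiments only once you have those readings. Experience with this preparation is limited, and your fungus may need a different grinding time.

Fresh pellets might reduce some of the radical, so wash them well and keep the mortar cold before you think about grinding less. Also compare conventional spectra of ground and unground material, since you want to describe binding sites that your handling has not altered.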